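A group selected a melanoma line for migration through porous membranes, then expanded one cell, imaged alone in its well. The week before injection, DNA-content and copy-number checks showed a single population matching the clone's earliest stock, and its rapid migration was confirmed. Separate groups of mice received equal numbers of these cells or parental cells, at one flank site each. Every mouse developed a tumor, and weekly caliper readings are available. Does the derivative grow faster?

Begin with what a caliper measures. If an inoculum contains selected cells at fraction f and parental-like cells at fraction 1 − f, growing roughly exponentially at rates s and p, tumor volume follows

V(t) = V₀[f exp(st) + (1 − f) exp(pt)].

The caliper sees only the sum. In an enriched, uncloned pool, the second term can overtake the first, even if the pool migrates well in culture. One would then need a heritable marker to compare the selected cells' share before injection with their share in each tumor.

This derivative, however, came from one cell and was verified just before use. No parental-like cells were carried along, so f = 1 and the expression reduces to

ln V(t) = ln V₀ + st.

The slope belongs to the clone, and the ordinary growth comparison is appropriate.

1. Convert each reading to volume with V = length × width²/2, taking width as the shorter dimension.

2. Plot ln V against time for each mouse. Use the period when tumors are measurable and the plots are roughly straight, applying the same rule to both groups.

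3. Fit one slope per mouse, because repeated readings from one animal are not independent replicates.

4. Calculate D, the mean derivative slope minus the mean parental slope. Its standard error is √(v₁/n₁ + v₂/n₂), where v is the sample variance of slopes in a group and n is its number of mice.

5. Form a 95% confidence interval as D plus or minus the standard error times the Welch t critical value. An interval wholly above zero supports faster growth of the derivative.

6. Report each group's doubling time as ln 2 divided by its mean slope.

The conclusion applies to this clone in this host. A single clone can differ from its parent in many ways, so the comparison does not establish that migration causes any difference in growth.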